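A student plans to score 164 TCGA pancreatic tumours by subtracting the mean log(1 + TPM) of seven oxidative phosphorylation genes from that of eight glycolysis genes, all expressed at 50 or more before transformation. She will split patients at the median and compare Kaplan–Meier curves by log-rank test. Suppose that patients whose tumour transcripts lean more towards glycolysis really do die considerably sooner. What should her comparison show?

A difference between mean logs is the log of a ratio of geometric means, apart from the added 1. At 50 TPM or more, that addition changes each value by at most 2%, so the score faithfully ranks tumours by glycolytic relative to oxidative expression. Averaging also makes the unequal gene counts harmless.

The median split gives 82 patients per group, and the high-scoring group's Kaplan–Meier curve should fall faster, with a shorter median survival. Because deaths are common in pancreatic cancer, a large survival difference in a cohort of this size will probably give a significant log-rank result, supporting an association between glycolytic expression and earlier death.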